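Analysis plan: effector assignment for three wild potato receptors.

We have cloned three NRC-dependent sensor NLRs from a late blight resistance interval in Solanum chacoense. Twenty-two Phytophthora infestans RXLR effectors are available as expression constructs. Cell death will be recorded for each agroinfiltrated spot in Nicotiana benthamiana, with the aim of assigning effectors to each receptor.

Death will count as recognition only when it requires an effector, because foreign sensors can trigger the resident NRC helpers by themselves. Each sensor will therefore first be expressed alone in wild-type and nrc2/3/4 plants. The frequency of this mismatch is unknown, so each will be judged separately.

Sensors that are quiet and functional in wild type will be screened there. Those killing only wild type will be retained and moved to the knockout. We will not rely on weaker promoters, which may leave the background death intact.

For each moved sensor, 35S-driven S. chacoense NRCs will be tested with and without it, alongside their N. benthamiana counterparts. A donor helper will qualify only if it is silent in both conditions and supports a known compatible pair.

Every test spot will then receive sensor, qualified helper and one effector, initially at an OD600 of 0.2, with scoring at three days. A hit will require a healthy no-effector control, a dead known-pair control, and no death when an unrelated sensor is substituted. Resistance claims will await infection of stable transformants.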